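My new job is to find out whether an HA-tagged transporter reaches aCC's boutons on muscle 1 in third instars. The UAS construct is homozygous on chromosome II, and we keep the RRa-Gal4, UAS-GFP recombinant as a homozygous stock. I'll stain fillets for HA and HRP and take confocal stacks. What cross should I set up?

Staining of the native transporter would be the obvious worry, but I'm detecting only the tag.

I am relying on a driver to reach its advertised cells, and those that a tool misses can produce false negatives. A fibroblast reporter misses most activated cells in freshly infarcted mouse hearts, probably by lagging behind the protein. Likewise, one RRa driver-GFP copy can show only aCC in third instars, with two needed to add RP2 on muscles 2, 9 and 10.

That could mislead me only if my answer depended on RP2. I'm asking about aCC on muscle 1, which one copy labels, so RP2 can be dark without changing anything.

I'll cross the two stocks directly and dissect the heterozygous offspring. Labs' accounts of the pattern vary, so I'll confirm green muscle 1 terminals as I image, and score HA within the boutons traceable to aCC.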